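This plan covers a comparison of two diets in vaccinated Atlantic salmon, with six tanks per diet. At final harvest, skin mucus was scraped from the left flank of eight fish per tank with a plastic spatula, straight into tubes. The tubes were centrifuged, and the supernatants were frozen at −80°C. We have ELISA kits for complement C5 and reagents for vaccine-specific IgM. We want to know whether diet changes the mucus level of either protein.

Mucus proteins can read falsely low when they are collected on wipes, gauze or cotton, because each material may retain different proteins. Such sampling calls for choosing a material for each analyte against a no-absorbent control. Our mucus went from spatula to tube and touched no absorbent, so that loss cannot have occurred. We will measure both proteins in the same supernatant and analyse them as usual.

1. Thaw the samples on ice, mix them gently, and record any visible blood. Give them coded labels so that the operator does not know the diet.
2. Run a dilution series on a few samples to find a working dilution for each assay, starting at 1:2 for IgM.
3. Assay every sample in duplicate, with both diets balanced across plates. Include blanks and a standard or reference dilution curve on every plate, plus negative control mucus for specific IgM.
4. Count IgM as detected when it exceeds the negative control mean by three standard deviations. If many samples fall short, consider an amplified ELISA. Report the number below detection for each diet and protein.
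5. Read each value from its curve and multiply by the dilution factor. Repeat samples that lie above the curve or have poorly matched duplicates.
6. Take logarithms and average the fish within each tank, since diet was assigned to tanks. If some values remain below detection, use a censored model with a tank effect for this step and the next.
7. Compare the six tank means per diet with a two-sample t test for each protein, applying Holm's adjustment for the two tests. Back-transform each difference to a ratio with its 95% confidence interval.

We will report the results as levels in scraped flank mucus, with no adjustment for collection losses.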